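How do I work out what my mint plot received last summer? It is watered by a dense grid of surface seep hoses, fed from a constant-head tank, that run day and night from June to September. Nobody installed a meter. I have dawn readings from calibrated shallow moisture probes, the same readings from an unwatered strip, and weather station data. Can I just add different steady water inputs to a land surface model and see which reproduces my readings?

Most people would start by fitting a constant rate, and for your plot that is the right choice.

It becomes risky when the real water arrives in bursts. A model can hold more moisture on average under bursts than under an equal steady supply, so a steady fit makes up the gap with extra water. A gap of only 0.01 cm³/cm³ can be worth 20% or more, and morning watering can come out about half too high while correlating beautifully. Your hoses run day and night at constant head, so that mismatch is absent.

Check the model for an offset against your unwatered strip. Then try about 100 steady rates per 16–24-day window, on top of measured rain. Weight each by exp(−Σ(observed − simulated)²/(2σ²)), where σ is the standard deviation of probe error. Normalize the weights, take the weighted mean irrigation, and resample the soil states for the next window.

Experience with this approach is mixed across labs, and hoses wet soil differently from rain, so confirm that you can recover a known seasonal total from simulated readings.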